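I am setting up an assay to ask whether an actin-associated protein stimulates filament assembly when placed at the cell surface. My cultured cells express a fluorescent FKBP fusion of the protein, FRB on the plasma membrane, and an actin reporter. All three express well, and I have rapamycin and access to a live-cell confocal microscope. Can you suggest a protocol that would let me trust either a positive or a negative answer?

A negative answer means nothing unless the protein relocates, and binding to actin can prevent that. Begin by adding differently colored free FKBP and testing rapamycin. Movement of both proteins means you can proceed directly. Movement of neither points to the drug or anchor. Movement of free FKBP alone suggests that your protein needs releasing.

In that case, collect a baseline and treat with 1 µM rapamycin plus 500 nM latrunculin A to depolymerize actin. Allow around 15–20 minutes, imaging each minute, until you see actin nodes and membrane-bound fusion. Remove the latrunculin with three warm washes inside about three minutes, maintaining 1 µM rapamycin during and after them. Restart acquisition without delay, or you will miss the onset of regrowth.

Follow actin in the outer 1 µm and in the cytoplasm, separately and as a ratio, against cells handled identically without rapamycin. This reports assembly during recovery. The doses come from a single formin and may need adjusting, and they are unlikely to free a protein tethered to something besides actin.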